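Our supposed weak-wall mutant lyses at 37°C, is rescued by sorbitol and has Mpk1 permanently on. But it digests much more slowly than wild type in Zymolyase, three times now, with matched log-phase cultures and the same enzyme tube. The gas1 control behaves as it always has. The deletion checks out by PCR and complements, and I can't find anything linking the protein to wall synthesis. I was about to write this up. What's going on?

My best bet is that your mutant has too much turgor, and its wall has been reinforced in response. Cells that cannot release glycerol, such as fps1 or rgc1 rgc2 mutants, show this same combination, including Zymolyase resistance. Sorbitol rescue and active Mpk1 report wall stress, which can come from either a weak wall or excess pressure.

Measure intracellular and medium glycerol with an enzymatic kit in log-phase cells at 30°C and after a shift to 37°C, alongside wild type and fps1. Harvest by rapid filtration without a water wash, which releases glycerol, and normalise to dry weight. Also grow cells in 1 M sorbitol, dilute into water and plate for survival.

If glycerol is high, delete both GPD1 and GPD2, since either alone can leave enough synthesis to hide a rescue. Relief of both lysis and Mpk1 activation would make the case. Poor glycerol release after downshock would then point to Fps1 or its regulators, while normal release suggests overproduction, so check Hog1 phosphorylation. As a cross-check, combine your deletion with fps1 at a semi-permissive temperature (try around 34.5°C). Overproduction should worsen fps1 growth, whereas a channel defect should add nothing.

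If glycerol is normal, the likelier explanation is a real wall defect masked by compensation, since extra chitin or a less permeable mannoprotein coat slows digestion. Try calcofluor staining and DTT pretreatment before Zymolyase, then wall composition and TEM.

I would hold the weak-wall claim and say "constitutive cell wall stress" until digestion, glycerol and suppression agree on a cause. The slow digestion is real and belongs in the paper.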